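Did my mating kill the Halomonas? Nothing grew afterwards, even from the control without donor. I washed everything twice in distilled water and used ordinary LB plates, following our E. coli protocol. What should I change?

The mating is probably innocent, since the donor-free control died too. Distilled water can lyse Halomonas, and ordinary LB has too little salt for many strains.

1. Restart from stock and wash in medium at your strain's usual salinity, never water.
2. Mate on LB with 2 to 3% total NaCl at 30°C overnight, a compromise E. coli tolerates. Add DAP if the donor needs it.
3. Select at the usual salinity, often 5 to 8% NaCl. Recheck the antibiotic concentration there, as salt weakens kanamycin and other aminoglycosides.

First, spot water-washed and salt-washed cells on ordinary and salted LB without antibiotics to see which step did the damage. Keep that antibiotic-free control in future matings, because donor-free cells should die on selective plates anyway.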